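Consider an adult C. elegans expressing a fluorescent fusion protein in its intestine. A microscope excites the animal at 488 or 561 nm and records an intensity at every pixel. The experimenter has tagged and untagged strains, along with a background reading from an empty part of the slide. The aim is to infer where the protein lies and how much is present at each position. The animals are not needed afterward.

A hasty subtraction of slide background would credit the protein with light from gut granules. A live pixel actually records B + R + A, where B is background, R is reporter and A is autofluorescence. Because A is patchy and differs between worms, subtracting an untagged average cannot recover R locally.

We therefore reduce A physically. Add about 1 ml of 95°C water to rinsed, levamisole-free adults and cool promptly, piloting exposures from a few seconds to a minute. A pixel now records B + sR + fA, where s and f are the surviving fractions.

Untagged worms have R = 0, so mean gut intensities at identical settings give f = (fixed − B)/(live − B). Expect a value far below one, although no exact figure is established.

In granule-free regions of tagged worms, A is small, so the same ratio estimates s. Membrane-anchored reporters generally give s near one, leaving approximately B + R. Soluble, peripheral membrane, nuclear interior and mitochondrial reporters dim or become disorganized and need live imaging.

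Finally, this argument assumes that nothing moves. Compare patterns with live siblings too, remembering that heat rounds the lumen.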